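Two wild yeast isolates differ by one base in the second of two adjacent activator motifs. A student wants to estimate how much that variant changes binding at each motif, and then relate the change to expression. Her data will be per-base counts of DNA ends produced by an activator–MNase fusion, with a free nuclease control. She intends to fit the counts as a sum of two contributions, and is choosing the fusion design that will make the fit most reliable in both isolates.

During brief digestion, cuts accumulate roughly in proportion to occupancy multiplied by the rate at which the tethered nuclease cuts each position. Hence S(x) ≈ a₁K(x − x₁) + a₂K(x − x₂), where K is the single-site profile, oriented to each motif, and the a values reflect occupancy.

A narrower K would help, which makes a short linker tempting. But K depends on the whole connection from DNA through the tagged terminus. A long flexible tail leaves K almost unchanged by trimming. A terminus held away from DNA may send K to zero, making both occupancies unmeasurable.

She should therefore keep the established 33-residue linker, FLAG included, and try the other terminus if K is inconvenient. Evidence is limited to a few factors, so any short design needs a long-linker comparison.

After confirming calcium-dependent cutting, she should choose the cleanest time within 10–60 seconds. S is end counts multiplied by genome size over mapped fragments, minus the equally scaled control. Averaging S around strong, isolated, oriented motifs gives K. She can then fit both coefficients in each isolate and check the assignments with single-motif mutations.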